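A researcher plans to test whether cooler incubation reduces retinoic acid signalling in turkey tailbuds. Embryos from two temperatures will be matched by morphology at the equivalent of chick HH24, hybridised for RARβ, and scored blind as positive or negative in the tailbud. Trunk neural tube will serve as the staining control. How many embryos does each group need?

Cooling slows development, but matching by stage deals with that objection. The calculation depends more on the use of one gene's response to represent a pathway. Whenever a test needs a second event to follow the first, it risks undercounting the first. Bacteria can cohere, for example, yet fail a settling test, which also requires them to meet and form sinking clumps.

Here the second event is RARβ transcription. If it is feeble at both temperatures, even a large experiment could miss a real fall in signalling.

In the late chick tailbud, RARβ is indeed weak despite activity, while Crabp2 reveals it, possibly because the two use different response elements. Turkey may behave similarly, and trunk staining cannot settle the question. The researcher should therefore pilot both probes on tailbud explants, starting with 24 hours in vehicle or 5 µM RAR and RXR antagonists and developing all stains together. She should keep a target whose local staining falls under blockade, then calculate group sizes from its positive rate in normally incubated embryos and the smallest decrease worth detecting.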